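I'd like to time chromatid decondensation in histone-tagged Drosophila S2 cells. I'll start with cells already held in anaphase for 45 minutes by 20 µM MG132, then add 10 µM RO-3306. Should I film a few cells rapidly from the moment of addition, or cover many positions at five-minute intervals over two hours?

Film a few rapidly. A short recording does bet on a prompt response, and can make a tardy one look absent. In Bacillus, a schedule suited to the fast stressor CCCP misses most of the hours-long response to mycophenolic acid. Likewise, MG132 takes about 30–60 minutes in S2 cells, so adding it at anaphase onset lets them escape.

That trap needs a lag still to be waited out, and you have none. Your arrest shows that MG132 has already acted, and RO-3306 at this stage should trigger exit almost immediately. Five-minute gaps would blur the event you want to time. Take a baseline, add RO-3306 to 10 µM while recording, and continue until nuclei reform.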